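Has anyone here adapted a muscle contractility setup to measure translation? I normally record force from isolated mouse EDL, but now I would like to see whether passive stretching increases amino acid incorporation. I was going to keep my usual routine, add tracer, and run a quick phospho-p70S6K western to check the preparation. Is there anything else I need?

Put the muscles in high-glucose DMEM (25 mM) and keep them in it through labeling. Your force routine probably uses Krebs-Henseleit, where the synthesis effect can disappear despite added glucose and 1× MEM amino acids. Stretch still activates mTOR there, so your western could look excellent in a bath that fails your actual purpose.

Replace that check with a small run measuring tracer incorporation into protein, stretched versus resting, in DMEM. It is worth doing anyway, because the recommendation traces back to just one research group.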